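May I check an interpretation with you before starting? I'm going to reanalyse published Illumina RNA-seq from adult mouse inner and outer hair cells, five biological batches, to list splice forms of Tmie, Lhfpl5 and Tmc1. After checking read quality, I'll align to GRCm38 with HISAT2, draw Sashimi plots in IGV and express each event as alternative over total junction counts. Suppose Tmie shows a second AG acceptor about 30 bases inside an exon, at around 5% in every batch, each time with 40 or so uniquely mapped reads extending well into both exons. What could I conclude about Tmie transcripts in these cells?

My first question is whether the aligner could invent this junction. Spurious splice calls usually depend on short overhangs, repetitive sequence or a few stray reads. Here, about 40 uniquely mapped reads extend well into both exons and land immediately after an AG in every batch. A shift of around 30 bases is also far too large to be ambiguous placement of a few bases at the boundary, so I find misalignment unlikely.

Next I wonder about library preparation, since reverse transcriptase can jump between short repeats and produce reproducible deletions. To explain this event, though, the jump would have to start exactly at the normal donor and finish exactly after an AG. Ordinary use of a second acceptor explains that much more easily. PCR duplication could inflate one library's count, but would hardly produce the same junction at the same share five times.

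I also consider whether the percentage is distorted. Both junctions share a donor and lie almost at the same position in the transcript, so coverage bias should largely cancel. Forty reads at 5% implies about 800 junction reads per batch, enough to establish a minor form at a few percent.

I would conclude that these adult hair cells reproducibly contain a minor Tmie splice form using an alternative 3′ splice site, which shortens that exon by about 30 bases and accounts for roughly 5% of transcripts spliced at that junction. If the missing stretch is coding and exactly 30 bases, it removes ten amino acids in frame, whereas a length not divisible by three shifts the frame. You can report the splice form on this evidence, although the reads do not establish whether it is translated, has a function or occurs in every cell.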